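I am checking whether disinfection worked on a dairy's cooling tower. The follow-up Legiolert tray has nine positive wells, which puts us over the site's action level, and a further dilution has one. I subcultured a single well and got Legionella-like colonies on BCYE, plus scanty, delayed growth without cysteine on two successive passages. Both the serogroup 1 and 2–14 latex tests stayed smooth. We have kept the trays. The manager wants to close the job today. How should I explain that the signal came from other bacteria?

You have not yet shown that it did. Tell the manager that the result is presumptive L. pneumophila, with identification pending, and keep the job open under the site's response plan. There are environmental strains of this species that manage scanty growth through repeated cysteine-free passages and also escape both latex reagents. One such strain would explain everything you saw.

Go straight back to the tray, since growing more colonies would cost days. Spin 1 mL of positive well fluid for two minutes at 13,000 × g. Take up the pellet in 200 µL of water and hold it at 95°C for ten minutes. Run mip qPCR with 1 µL per 10 µL reaction, including an inhibition control.

Since you are over the action level, seek agreement from MALDI-MS too. Spot a colony, or a washed and extracted pellet, in duplicate. You need at least one score above 2.00, and "no identification" settles nothing.

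Either method can confirm L. pneumophila. Describe the atypical reactions in the report, particularly if your prescribed method demands cysteine dependence. A sample positive for mip but negative for srkA, the serogroup 1 marker, goes down as non-serogroup 1. Remember that qPCR does not itself show viability, which matters after disinfection, so identifying your living subculture is especially useful.

Should the first well fail, work through the other eight and the dilution tray, where competitors may have been diluted out. Verify any latex-positive isolates in the same way. You can blame other bacteria only when all these wells fail confirmation, ideally with a cross-reacting species such as Stenotrophomonas maltophilia identified.

This advice rests on limited groundwater experience, possibly involving a single atypical strain, and has not been established for tower water. Running both methods will help you check that it holds for yours.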